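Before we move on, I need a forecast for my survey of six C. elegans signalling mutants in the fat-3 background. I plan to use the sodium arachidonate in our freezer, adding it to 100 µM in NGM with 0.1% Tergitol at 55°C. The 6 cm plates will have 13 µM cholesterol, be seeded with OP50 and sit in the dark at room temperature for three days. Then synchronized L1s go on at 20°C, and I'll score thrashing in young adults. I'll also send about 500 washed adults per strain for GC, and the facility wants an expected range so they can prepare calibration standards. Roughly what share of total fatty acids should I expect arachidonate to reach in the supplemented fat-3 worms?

Let's follow the arachidonate from the plate into the worm. Adding the sodium salt at 55°C with Tergitol and drying the seeded plates in the dark is ordinary practice, and OP50 takes up the fatty acid and passes it on. Your 13 µM cholesterol is the usual 5 µg/ml, so that gives us no reason to adjust. The freezer stock could have oxidised, but nothing you've said suggests it has, and we shouldn't lower the forecast for it.

Next we ask whether the mutant changes things. Wild-type worms typically carry only about 1 to 2% arachidonate. The fat-3 mutants lack the Δ6 desaturase and make very little, but the supplement enters downstream of that block, and feeding from L1 covers nearly all their growth. We can expect substantial incorporation.

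It is tempting to assume that it all accumulates as arachidonate, much as it might in mammalian cells. Worms, however, have the omega-3 desaturase FAT-1, which is intact here and converts arachidonate to EPA. Much of the supplement should therefore appear as 20:5, quite possibly more than remains as 20:4. That points us to a share above the wild-type level but probably still in single digits. The signalling mutations could shift it through feeding or fat storage, though without their identities we can't assign a direction. Residual bacteria should contribute little after washing, and 500 adults is normally enough for GC.

I would tell the facility to expect arachidonate at about 5% of total fatty acids, with a likely range of 2 to 10%. I'm moderately confident of the range and less so of the midpoint, since both are estimates from typical worm composition and metabolism. Ask them to calibrate from about 0.5 to 25% with a standard mix that includes EPA as well as arachidonate.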